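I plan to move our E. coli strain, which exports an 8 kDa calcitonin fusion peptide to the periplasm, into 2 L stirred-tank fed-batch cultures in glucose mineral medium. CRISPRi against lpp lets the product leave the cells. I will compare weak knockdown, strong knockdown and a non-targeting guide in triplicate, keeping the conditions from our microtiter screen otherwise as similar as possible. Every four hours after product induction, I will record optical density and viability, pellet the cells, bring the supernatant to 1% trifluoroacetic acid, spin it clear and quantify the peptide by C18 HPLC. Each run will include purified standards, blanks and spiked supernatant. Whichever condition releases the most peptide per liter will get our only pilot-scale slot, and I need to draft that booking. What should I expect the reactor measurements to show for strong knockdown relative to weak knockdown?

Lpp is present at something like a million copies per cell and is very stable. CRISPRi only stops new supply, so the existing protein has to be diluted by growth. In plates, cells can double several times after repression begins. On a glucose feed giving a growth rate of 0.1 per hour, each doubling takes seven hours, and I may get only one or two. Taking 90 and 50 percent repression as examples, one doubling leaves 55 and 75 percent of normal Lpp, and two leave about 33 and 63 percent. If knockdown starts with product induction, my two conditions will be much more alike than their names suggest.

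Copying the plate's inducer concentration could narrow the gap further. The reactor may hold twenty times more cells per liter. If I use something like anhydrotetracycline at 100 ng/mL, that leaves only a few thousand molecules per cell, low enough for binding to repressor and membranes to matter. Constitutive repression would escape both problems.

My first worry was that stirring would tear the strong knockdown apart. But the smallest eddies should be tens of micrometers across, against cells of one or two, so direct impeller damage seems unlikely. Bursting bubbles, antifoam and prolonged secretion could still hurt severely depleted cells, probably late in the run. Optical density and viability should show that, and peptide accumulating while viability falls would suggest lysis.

Suppose I start repression early enough, with enough inducer, for the two conditions to separate. In what form does the peptide then leave the cells? An outer membrane with few tethers tends to bleb, and the resulting vesicles carry periplasmic contents. They would stay in the supernatant when I pellet the cells, but acid may aggregate them without freeing their cargo, and my clearing spin would discard it. Spiked standard was never inside a vesicle, so its recovery cannot test this.

That loss would grow with Lpp depletion, the very thing I am comparing. Strong knockdown could give smaller HPLC peaks than weak knockdown while actually releasing more peptide, with every control looking sound.

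I will therefore keep some whole supernatant from each reactor sample before adding acid, dissolve it in hot SDS sample buffer and quantify the intact band on a Tricine gel against purified standards. If clear bands accompany small peaks, I will rank the conditions by gel. The booking will name no guide until that comparison is done.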